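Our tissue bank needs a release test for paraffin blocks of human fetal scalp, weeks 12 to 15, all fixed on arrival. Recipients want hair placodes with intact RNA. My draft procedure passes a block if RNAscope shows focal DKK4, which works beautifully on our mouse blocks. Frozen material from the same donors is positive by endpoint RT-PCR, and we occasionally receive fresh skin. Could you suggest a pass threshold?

Base the release test on EDAR, FGF20 or SHH, and remove DKK4 from the criteria. Focal signal from those genes both locates a placode and shows that its RNA survived. DKK4 is expected to sit at background in directly fixed human fetal skin, even though the placodes express other WNT targets, so your draft would reject good blocks. The PCR result offers no reassurance, because trace RNA is enough to make a band.

This species difference rests on limited evidence, and you can check it with your next fresh specimen:

1. Fix one piece immediately.
2. Place two others on filters in DMEM with 5% fetal bovine serum. Give one 250 ng/mL WNT3A plus 500 ng/mL RSPO2, and give the other vehicle.
3. Fix both after about 20 hours at 37°C.
4. Embed all three together and probe for DKK4 and EDAR.

Expect DKK4 to be undetectable without culture, faint with vehicle and clearly raised by stimulation. That pattern validates the probe and supports recording native expression as below detection. A blank stimulated piece means the probe or treatment needs attention.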